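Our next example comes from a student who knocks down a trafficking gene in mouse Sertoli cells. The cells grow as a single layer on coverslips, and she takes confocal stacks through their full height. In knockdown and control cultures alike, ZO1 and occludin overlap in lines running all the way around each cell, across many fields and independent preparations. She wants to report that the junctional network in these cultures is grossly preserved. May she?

Remember when overlapping markers can fool us. A testis cross-section cuts the junctional mesh edge-on, so broken and continuous networks can both appear as basal dots. That is when we need surface views of whole tubules.

Her cells, however, lie flat on glass. She is already looking at the network face-on and can follow each border around its cell, so gross breaks would be visible. She should compare her cultures as usual and report that gross organization is preserved. Whether the junctions seal is a separate question.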